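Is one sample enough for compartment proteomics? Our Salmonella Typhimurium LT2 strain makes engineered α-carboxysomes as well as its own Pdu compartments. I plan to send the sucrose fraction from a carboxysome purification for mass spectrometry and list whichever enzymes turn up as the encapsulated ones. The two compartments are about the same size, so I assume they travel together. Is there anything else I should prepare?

Best answer: Prepare a Pdu sample too. In this strain, the carboxysome purification recovers Rubisco activity with no detectable diol dehydratase activity, and the Pdu purification does the opposite, despite the similar particle sizes. Your list could therefore misrepresent what is packaged. Peptide hits won't settle it, since some Pdu protein carries through the carboxysome procedure even from cells lacking carboxysomes. Divide the culture before lysis, follow each standard protocol unchanged, and measure both activities in both products at equal protein. Then submit both samples and interpret the spectra alongside those assays.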